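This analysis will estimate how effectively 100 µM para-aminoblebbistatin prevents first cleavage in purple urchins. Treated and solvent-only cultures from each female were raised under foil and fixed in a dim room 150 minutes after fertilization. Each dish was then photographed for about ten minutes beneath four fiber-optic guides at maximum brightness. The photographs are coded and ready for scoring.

Fixation came before the bright photography. Several minutes of intense white light can release living embryos from this drug's block without washout, but these embryos grew in darkness and were dead when the lamps came on. The photographs therefore represent the treatment as intended, and all dishes will be included without a lighting correction.

A scorer unaware of treatment will classify embryos as unfurrowed, furrowed or divided. For each female, we will subtract the treated fraction divided from the control fraction, then report the mean difference with its confidence interval.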